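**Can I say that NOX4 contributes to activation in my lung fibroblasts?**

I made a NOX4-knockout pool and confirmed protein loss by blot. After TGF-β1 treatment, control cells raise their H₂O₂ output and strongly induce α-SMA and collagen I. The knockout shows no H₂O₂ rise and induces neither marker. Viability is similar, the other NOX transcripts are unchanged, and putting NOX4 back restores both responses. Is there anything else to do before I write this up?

**Best answer:** A hasty verdict that another oxidase is masking your result would be wrong. That worry arises when a knockout still activates. NOX1 can then sustain high basal H₂O₂ with unchanged expression while p22phox rises, which calls for absolute rates, partner measurements and transient NOX1 silencing. Reports of this are mixed, so it needs checking in any line that keeps its response.

Your cells lost marker induction, and NOX4 restored it, so there is no preserved response to explain. Go ahead and report that activation requires NOX4 under these conditions.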